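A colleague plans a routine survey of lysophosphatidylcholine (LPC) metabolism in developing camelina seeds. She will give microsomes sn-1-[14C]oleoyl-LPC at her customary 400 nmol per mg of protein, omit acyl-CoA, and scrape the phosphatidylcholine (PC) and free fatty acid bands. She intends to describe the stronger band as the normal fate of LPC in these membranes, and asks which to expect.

Band strengths reflect competing reactions whose balance can depend on dose. Safflower microsomes make mainly PC near their endogenous LPC level, while slender evidence indicates that excess can give mainly fatty acid. For camelina, that is a risk to test.

She should measure the pool and run 1 and 10 times it beside her dose, with constant protein, a heated blank and substrate left over. She should report PC with and without diacylglycerol, which probably derives from it. If the split holds, her dose can stay. Otherwise she should work near the pool and report the shift.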